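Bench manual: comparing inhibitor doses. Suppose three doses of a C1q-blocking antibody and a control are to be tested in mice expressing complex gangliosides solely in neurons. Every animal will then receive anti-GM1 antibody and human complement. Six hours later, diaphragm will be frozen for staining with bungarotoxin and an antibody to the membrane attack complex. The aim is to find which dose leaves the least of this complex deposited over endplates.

Fluorescence measurements can mislead in these mice when the question concerns axon integrity. Injured neurofilament often persists as stained pieces, and software can overlook protection that is visible from terminal shape. This assay measures deposited membrane attack complex, for which staining intensity does distinguish protected from unprotected animals. The standard procedure applies.

1. Include every dose group in each staining run, so that batch differences are not mistaken for dose effects.
2. Add a section without primary antibody to reveal nonspecific staining from the secondary.
3. Hold acquisition settings constant and keep the brightest deposits below saturation, because clipped pixels understate differences.
4. Draw regions from bungarotoxin on coded images, so that endplates with little complement are sampled fairly.
5. Subtract background and calculate one mean intensity per animal, since endplates from the same mouse are not independent.
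6. Check that anti-GM1 exposure is comparable, because less bound antibody could also reduce deposition.

Plot the animal means against dose, and choose the dose on membrane attack complex intensity.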